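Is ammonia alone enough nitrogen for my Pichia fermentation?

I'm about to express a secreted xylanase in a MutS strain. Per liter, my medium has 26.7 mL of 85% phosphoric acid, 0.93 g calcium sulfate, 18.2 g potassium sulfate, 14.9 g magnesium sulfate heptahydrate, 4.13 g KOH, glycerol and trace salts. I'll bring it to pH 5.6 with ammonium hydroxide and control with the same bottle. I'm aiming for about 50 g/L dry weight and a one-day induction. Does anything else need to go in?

The standard practice is to let pH control deliver the nitrogen, and its weakness is that the controller never measures ammonium. That matters when basal salts are cut to a fifth. With so little acid to neutralize, the tank starts at only about 70 mM ammonium, and proteolysis can wipe out the product between one day's sample and the next. In that medium, you would include about 5 g/L ammonium chloride up front.

Your 26.7 mL of acid, though, is the full-strength recipe. It works out to roughly 390 mM, against 74 mM KOH, so your initial ammonium is about 1.1 × 390 − 74, or roughly 350 mM. That alone matches the nitrogen in around 60 g/L of dry cells, and the pump will add more as the culture acidifies.

Go ahead as written, with ammonia alone. Extra ammonium chloride would mostly make a salty broth saltier. As with any first run, keep supernatants along the way, check them on a reducing gel, and harvest when you have the most intact xylanase.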